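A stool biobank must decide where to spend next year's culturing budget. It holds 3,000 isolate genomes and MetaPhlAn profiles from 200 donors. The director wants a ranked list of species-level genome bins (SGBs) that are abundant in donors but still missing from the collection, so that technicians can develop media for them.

Run simulated reads from isolates in every bin through MetaPhlAn before declaring any species missing.

**1. Why does the ranking depend on this step?**

Matching by average nucleotide identity (ANI) finds the nearest genome, whereas the profiles reflect marker genes. The two can disagree for an entire bin, even with the same database and strong matches. A species that already fills a freezer box could then top the wanted list under another identifier. Discarding isolates with weak ANI matches can create further false gaps.

**2. How should the isolates be tested?**

Run FastANI against the SGB centroids of the release used for the donors, substituting representatives where necessary. Provisionally accept each best hit with ANI above 94% and an aligned fraction, meaning matched fragments divided by total query fragments, above 30%. These thresholds are practical choices for gut bacteria.

Select all failures and three to five random isolates from every assigned bin. That number has not been validated, so test more where you doubt a bin's consistency. Generate reads for each genome separately, for instance with ART's HiSeq 2500 model, at tenfold coverage and the donors' read length. Profile them with identical software, database and settings. A pure isolate should give one dominant SGB, while multiple substantial hits point to contamination or ambiguous markers.

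**3. How do the results become a culturing list?**

Cross-tabulate both assignments. Leave matching labels alone, move a whole bin when its tested members share one alternative, and profile all members of mixed bins for individual decisions. Rescue ANI failures with their profiler labels, excluding only genomes that neither method assigns. Save both assignments and the decision, which ensures compatibility without judging taxonomy.

Join on MetaPhlAn's exact identifiers, keeping group suffixes. Recheck commonly cultured bins absent from all donors, treating abundance as unknown if their own reads escape detection. Then rank the SGBs lacking isolates by abundance.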